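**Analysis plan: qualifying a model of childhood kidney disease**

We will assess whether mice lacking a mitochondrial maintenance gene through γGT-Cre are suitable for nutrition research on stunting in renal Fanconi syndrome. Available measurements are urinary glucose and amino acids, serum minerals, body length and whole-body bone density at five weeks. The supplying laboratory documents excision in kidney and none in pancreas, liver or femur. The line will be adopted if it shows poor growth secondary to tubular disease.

Adoption should wait until the spine has been genotyped and examined for malformations. The supplier's femur result cannot clear the skeleton, because this driver can produce spinal deletion alongside negative long bones. A trunk shortened by abnormal vertebrae would mimic stunting.

Staff will score tails at birth and radiograph all study animals, reporting curling, wedging and fusion per genotype. Several mutants, including any affected ones, will provide separate samples of lumbosacral vertebrae, cord, tail vertebrae, femur, kidney, intestine and endocrine organs for excision PCR. Ear will serve as the germline screen.

A positive spine will remove body length and whole-body density from the acceptance criteria. The line must then show impaired growth in excision-negative limb bones, with consistent mineral and hormone changes, and the finding will be checked with a second proximal tubule driver.

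Spinal excision alone will not disqualify the line. Its consequences are poorly documented and may depend on the gene, so we will map it with an embryonic and adult reporter and check gene expression in the labeled cells.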